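To assess one patch of the inner ear, physiologists measure how much a second tone suppresses the electrical response to a first. Closely spaced tones give a tiny signal, because the selected cells' currents are out of step and largely cancel. A small total can thus conceal vigorous parts.

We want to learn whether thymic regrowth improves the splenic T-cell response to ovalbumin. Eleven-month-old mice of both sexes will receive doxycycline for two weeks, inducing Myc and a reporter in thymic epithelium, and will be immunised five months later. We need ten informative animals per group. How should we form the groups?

A group mean, like an electrode, adds its sources together, and understates them unless they act in concert. Here the sources are mice, and the loss comes from dilution rather than opposition. For unknown reasons, only about one in three regrows its thymus, while the others express the reporter equally well. Grouping by genotype or reporter would make regrowth look feeble.

Tones can be retuned to bring currents into step, but mice must be sorted. Induce at least thirty, and refine that number with a pilot, since the rate is rough. In separate unimmunised animals, regress thymic cell count on ultrasound volume and fix a cutoff for enlargement. Scan the cohort at about 40 MHz shortly before immunisation, and analyse enlarged transgenics, unenlarged transgenics, doxycycline-treated littermates and young controls separately.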